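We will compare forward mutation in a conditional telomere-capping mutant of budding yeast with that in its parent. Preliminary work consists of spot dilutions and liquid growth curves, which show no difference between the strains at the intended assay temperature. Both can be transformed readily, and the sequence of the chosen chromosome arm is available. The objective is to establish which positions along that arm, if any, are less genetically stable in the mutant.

**Hypothesis.** Equal growth will not be taken as evidence that interior positions are protected. Growth describes most cells, whereas mutations can come mainly from a subset with single-stranded tracts exceeding 70 kb. We provisionally expect rate ratios near seven at 30 kb, four at 50 kb, two at 70 kb and one from about 90 kb inward.

**Design.** After removing endogenous CAN1, we will place CAN1-ADE2 at 30, 50, 70 and 110 kb in separate derivatives of each background. Only the last site is a negative control, since a control at 50 kb could itself be affected. Ddc1 foci will be scored as evidence of uncapping. We will annotate inverted repeats beforehand, because copies of about 300 bp can fold back and rearrange even when 30 kb apart.

**Cultures.** Strains will be kept at 23°C, expanded at the semi-permissive temperature and selected at 23°C. Each gets at least twelve independent cultures, increased to thirty-six where we expect a ratio of two or less.

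**Scoring.** For sites distal to every essential gene, resistant colonies will be classified on low adenine. White colonies enter the mutation analysis, and red colonies are reported as arm loss.

**Estimation.** Each culture's rate μ will be obtained numerically from μ = f/ln(Nμ), with f the mutant frequency and N the final population. Mutant and parent medians will be compared at each site with 95% confidence intervals.

**Mechanism.** Two results would support single-strand exposure. The excess should vanish in rev3Δ derivatives. Ultraviolet irradiation at about 45 J/m² should also give double mutants in the linked genes specifically in the capping mutant, with changes at pyrimidines on the retained strand.

**Scope.** Our expectations derive from a single allele on a single arm, so the measured profile will replace them. It will apply only at the tested temperature and will show the extent of resection among survivors, without estimating average tract length.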